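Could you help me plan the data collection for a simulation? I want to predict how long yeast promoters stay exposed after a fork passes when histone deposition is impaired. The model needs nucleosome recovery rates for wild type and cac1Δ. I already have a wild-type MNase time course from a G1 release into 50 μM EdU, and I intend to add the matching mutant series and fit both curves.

Collect both series afresh by density transfer. Your EdU conditions can switch on the cac1Δ checkpoint and derail S phase, so the fitted rates could encode label stress. Evidence is limited, so compare labelled and unlabelled cultures yourself.

1. Grow both strains uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. Arrest in G1, change to light medium and release without EdU.
3. Fix successive samples, digest with MNase and fractionate the DNA in CsCl.
4. Sequence, then fit how replicated heavy-light profiles approach unreplicated heavy-heavy ones.

Treat the first five minutes or so after fork passage as unresolved.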